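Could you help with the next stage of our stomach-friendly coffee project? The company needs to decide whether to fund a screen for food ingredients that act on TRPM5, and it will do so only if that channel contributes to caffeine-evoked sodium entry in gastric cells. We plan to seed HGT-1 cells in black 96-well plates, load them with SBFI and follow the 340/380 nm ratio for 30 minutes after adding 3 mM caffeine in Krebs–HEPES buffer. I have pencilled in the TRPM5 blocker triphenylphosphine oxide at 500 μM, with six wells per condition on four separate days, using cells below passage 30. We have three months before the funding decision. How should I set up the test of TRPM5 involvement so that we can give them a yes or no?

The simple test is whether the blocker shrinks the caffeine response, but I need to consider what else could decide that result. SBFI reports sodium entry minus extrusion, so pumping could conceal a difference by 30 minutes. Your continuous recording handles that if you score the early rise. Four days and restricted passage should cover ordinary variability, with days as the replicates.

The concentration troubles me more. Triphenylphosphine oxide half-inhibits TRPM5 at roughly 12 μM, so 500 μM buys little extra block over 100 μM while increasing the risk of other effects. If it impaired the sodium pump or disturbed membranes, sodium could rise and mask real inhibition, giving a false no. If it suppressed calcium signalling or other channels, it could give a false yes. Replication would reproduce either error, and even a clean dose response would not prove the target.

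Caffeine at 3 mM could also affect dye fluorescence, which ratioing may not cancel. That artefact should be shared by cells with and without TRPM5, making a genetic comparison more decisive. Three months is tight but workable for edited pools.

I would therefore run your assay with two changes. First, replace the single dose with 0, 3, 10, 30, 100 and 500 μM, each with and without caffeine at constant solvent. Second, start two independent TRPM5 CRISPR knockout pools now, verify the loss, and test them beside control-edited cells.

Report yes if both knockouts reduce the early caffeine-dependent rise and low blocker doses inhibit only in control cells. Report no if a clear response survives verified knockout, with an interval excluding the smallest contribution the company would fund. I tentatively expect partial inhibition at moderate doses, possibly weakening at 500 μM, and I am much surer that 500 μM alone cannot settle the decision.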